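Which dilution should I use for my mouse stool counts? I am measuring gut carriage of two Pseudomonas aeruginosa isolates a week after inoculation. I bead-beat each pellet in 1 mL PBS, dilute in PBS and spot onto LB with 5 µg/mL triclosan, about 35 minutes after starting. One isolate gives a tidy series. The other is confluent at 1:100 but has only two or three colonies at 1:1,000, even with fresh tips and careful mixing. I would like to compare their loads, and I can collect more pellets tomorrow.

The standard advice is to use whichever spot is countable, but here that could understate the load tenfold or more. P. aeruginosa that has sat in PBS can remain viable yet fail to grow on LB-triclosan. The effect is strain-specific and seems stronger at low plating density, which fits your sudden collapse. Neither spot gives a dependable number.

Tomorrow, put both isolates on Vogel–Bonner minimal agar, leaving out triclosan. You can keep your PBS routine. Look for roughly tenfold steps, then multiply colonies by the dilution factor and homogenate volume in mL, and divide by both the spotted volume in mL and the pellet mass in grams.

Alternatively, remove PBS entirely and bead-beat and dilute in cool LB broth without delay. This works for pure cultures, but you would need to validate it for stool.

As the evidence is still narrow, run three separate cultures of each isolate through your 35-minute routine and check that your chosen agar matches plain LB. Include stool from an uninoculated mouse to reveal any background growth.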